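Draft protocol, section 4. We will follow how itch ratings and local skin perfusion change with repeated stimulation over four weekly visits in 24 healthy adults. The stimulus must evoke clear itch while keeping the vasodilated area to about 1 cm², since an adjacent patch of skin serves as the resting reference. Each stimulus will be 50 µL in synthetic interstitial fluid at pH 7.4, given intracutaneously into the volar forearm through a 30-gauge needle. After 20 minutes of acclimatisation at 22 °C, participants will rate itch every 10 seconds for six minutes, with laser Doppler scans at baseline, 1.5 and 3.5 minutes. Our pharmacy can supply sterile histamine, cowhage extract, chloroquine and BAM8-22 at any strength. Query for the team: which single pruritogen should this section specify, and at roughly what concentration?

Histamine is the obvious candidate because it itches reliably, but it activates fibres that drive an axon reflex flare, commonly several centimetres across. An area of 1 cm² is only about 11 mm across. Lowering the dose shrinks the flare but also weakens the itch, leaving little prospect of meeting both requirements.

Cowhage produces strong itch with little flare, but that behaviour belongs to spicules delivering protease very superficially. An injected extract has less predictable activity, and repeated injection of plant protein carries a risk of sensitisation that could confound weekly comparisons. Chloroquine is effective in mice but is a weak agonist at the corresponding human receptor, so the concentrations required would risk irritation without dependable itch.

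BAM8-22 is a defined peptide that activates MRGPRX1 on sensory neurons and can evoke itch within the six-minute window with little spreading flare. Its concentration still matters. Too little will be diluted and degraded before producing clear itch, whereas a large excess risks activating mast cells and restoring the histamine flare. Receptor activation typically occurs below 1 µM, so a few tens of micromolar should allow for tissue losses. The much stronger solutions used to coat spicules are a poor guide, because spicules deliver only a minute volume.

The injection itself will cause some hyperaemia, but a 50 µL bleb is typically under 1 cm across, and a fine needle with a neutral vehicle should keep that response local. Weekly spacing should also allow acute desensitisation to recover.

Section 4 should specify BAM8-22 at about 20 µM, roughly 40 µg/mL or 2 µg per injection. Confidence is high in the agent and moderate in the concentration, which is an estimate. A brief pilot against vehicle in a few volunteers should confirm clear itch and the size of the perfused area before the dose is fixed.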